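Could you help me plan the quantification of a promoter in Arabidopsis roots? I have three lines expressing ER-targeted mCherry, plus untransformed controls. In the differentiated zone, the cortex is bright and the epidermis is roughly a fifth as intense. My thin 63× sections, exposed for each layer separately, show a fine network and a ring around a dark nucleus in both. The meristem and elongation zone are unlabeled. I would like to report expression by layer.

Protein held in the ER lumen generally stays in the cell that made it, so ER fluorescence identifies expressing cells. Dim neighbors become misleading when a construct also yields free mCherry, which moves through plasmodesmata and fills their nuclei and cytoplasm. Your epidermal cells have dark nuclei and a labeled network, so their signal is ER protein. It also appears after the cells stop dividing, which excludes inheritance. You can count both layers as expressing and quantify them as usual.

1. Acquire measurement images at one fixed, unsaturated setting, at the same developmental position in each root.
2. Outline cortical and epidermal cells using a wall stain or transmitted light, and measure their mean intensities at similar depths.
3. Subtract the background for the corresponding layer in untransformed roots.
4. Average the cells within each root, treat roots as replicates, and display the three lines separately.

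Report strong reporter expression in the cortex and weaker expression in the epidermis. Include one of your existing close-ups beside the graph.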